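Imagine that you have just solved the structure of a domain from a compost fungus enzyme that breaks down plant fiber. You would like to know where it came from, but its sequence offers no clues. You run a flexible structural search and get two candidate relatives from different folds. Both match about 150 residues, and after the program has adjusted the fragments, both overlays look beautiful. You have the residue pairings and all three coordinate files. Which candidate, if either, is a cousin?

Think about what those adjustments did. Proteins reuse the same small shapes, so if I may position each fragment separately, I can make even strangers overlap nicely. Charging me for each bend will not stop me. The RMSD falls for the impostor as well as the cousin, and they become harder to tell apart.

So keep the pairings and throw away the movements. Go back to the original Cα coordinates, center both matched sets, and find the single least-squares rotation for all N pairs. Square the remaining distances, average them, and take the square root. Leave the outliers in, because a helix on the wrong side of the molecule is evidence.

Now allow for length by subtracting mN from that RMSD. Lower is better. Learn m and the cutoff from known pairs, rejecting the most impostors while keeping perhaps 90% of homologs, and test on fresh superfamilies.

I have two cautions. A cousin with a big hinge motion can fail, so look at it. And passing may reflect only a common fold.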